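When we call a marker specific, we mean that it hasn't turned up elsewhere in the places we've checked. Take fruit fly driver lines catalogued as specific to salivary glands. Use them to switch on a death gene and every larva can die, so you decide that the glands are essential. But glandless larvae can survive on moist food. The drivers probably act in vital tissues too.

Now let's try some immunology.

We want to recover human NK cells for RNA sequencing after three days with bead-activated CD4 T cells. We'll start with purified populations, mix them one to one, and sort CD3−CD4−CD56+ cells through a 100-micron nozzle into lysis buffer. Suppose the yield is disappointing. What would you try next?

Again we're removing whatever carries a label, so anything else that carries it goes too. CD3 is our driver, the waste stream is our death gene, and NK cells are the unintended casualties. Scaling up would give you more RNA, but probably still leave out the cells that met T cells.

What the flies can't tell you is that NK cells acquire CD3 by contact, roughly 6–40% of them, and can turn CD4-dim as well. So give them an identity before they meet. Check their purity, stain with 5 µM CFSE for 10–15 minutes, quench, wash and mix, keeping some unlabelled to test for dye effects. Separate conjugates with EDTA and pipetting, then sort live CFSE-positive singlets, including the CD3-positive and CD4-dim ones.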